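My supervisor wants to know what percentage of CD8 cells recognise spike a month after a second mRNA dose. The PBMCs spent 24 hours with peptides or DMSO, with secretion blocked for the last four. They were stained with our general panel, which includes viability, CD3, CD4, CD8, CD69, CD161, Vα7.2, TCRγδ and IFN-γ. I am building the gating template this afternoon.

I must remove MAIT cells (Vα7.2+CD161-high) and TCRγδ+ cells from live CD3+ singlets before gating CD8. The CD3 gate handles NK cells. By 24 hours, IFN-γ from spike-specific cells has recruited all three lineages, and they can account for most IFN-γ+ events. They stay quiet in DMSO and gain CD69 with peptide, so neither subtraction nor a CD69 gate would rescue the count. I will report IFN-γ+ cells as a percentage of the remaining CD8 cells, minus identically gated DMSO. Next time, I will stimulate for about eight hours.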